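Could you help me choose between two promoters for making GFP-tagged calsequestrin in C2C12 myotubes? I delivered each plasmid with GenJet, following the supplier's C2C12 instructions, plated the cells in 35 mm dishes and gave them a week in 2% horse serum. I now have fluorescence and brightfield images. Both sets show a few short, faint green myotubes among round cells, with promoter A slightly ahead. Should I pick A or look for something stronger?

Ranking these dishes would blame the promoters for what is probably failed differentiation. The supplier's procedure transfects trypsinized cells in suspension, after which they fuse poorly and express little. Plating more cells will not rescue them, and mature myotubes transfect poorly too. Repeat the comparison by transfecting attached myoblasts and differentiating them that day.

Grow each dish to about 95% confluence. Let 2 µg plasmid and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes at room temperature. Replace the culture medium with another 200 µL serum-free DMEM so the cells stay just covered, and drip on the complexes. After 20 minutes at 37°C, add 2 mL warm growth medium. Wait 3.5 hours, rinse with PBS, and switch to differentiation medium containing 2% horse serum and 1 µM insulin. Feed daily.

Once brightfield confirms elongated myotubes, photograph five random fields at fixed settings, compare fluorescent area multiplied by total intensity, and confirm by Western blot. Support for this schedule comes from one myosin fragment, so sample several days around day 7 for calsequestrin.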